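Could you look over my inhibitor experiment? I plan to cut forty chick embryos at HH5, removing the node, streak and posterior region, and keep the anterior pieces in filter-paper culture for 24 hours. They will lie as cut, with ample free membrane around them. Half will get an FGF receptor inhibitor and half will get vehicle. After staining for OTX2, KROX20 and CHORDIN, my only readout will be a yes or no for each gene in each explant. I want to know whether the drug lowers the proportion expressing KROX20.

Leaving explants as cut, with room to spread, is the usual setup, and its weakness is that it can scramble position. With the midline slot open, HH4-HH5 pieces often finish with OTX2 behind KROX20. At HH4 this happens because the two halves of the neural plate meet and fold into the gap. Anyone measuring shape or order should therefore bring the edges together and confine the tissue tightly.

You, however, are recording only whether each gene is expressed. A KROX20 patch counts as a yes wherever it ends up, so your setup is adequate.

Assign the pieces to drug or vehicle at random, process them together and score them blind. Analyse CHORDIN-positive explants separately, because they contain leftover or regenerated node-derived tissue. Expect about a third of explants at these stages to lack KROX20 even without a drug, and cut extras if the reduction you care about is modest. Go ahead with the open, loose cultures, and compare the KROX20-positive proportions among CHORDIN-negative explants in the two groups.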